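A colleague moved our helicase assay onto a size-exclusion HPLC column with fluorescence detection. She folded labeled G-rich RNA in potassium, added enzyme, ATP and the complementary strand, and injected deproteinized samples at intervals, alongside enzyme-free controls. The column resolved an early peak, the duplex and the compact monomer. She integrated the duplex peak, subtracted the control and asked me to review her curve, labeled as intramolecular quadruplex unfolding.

Intramolecular and intermolecular quadruplexes yield the same duplex, so her curve cannot identify its source. The early peak could be an intermolecular form supplying all the product. She should check whether it appears without protein and diminishes after annealing in lithium. She should then plot every peak as a fraction of total RNA signal per injection. With m as the monomer fraction, intramolecular unfolding is 1 − m(t)/m(0), compared across replicates with the enzyme-free controls. If m does not fall, she should report no detectable intramolecular unfolding, regardless of duplex growth.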